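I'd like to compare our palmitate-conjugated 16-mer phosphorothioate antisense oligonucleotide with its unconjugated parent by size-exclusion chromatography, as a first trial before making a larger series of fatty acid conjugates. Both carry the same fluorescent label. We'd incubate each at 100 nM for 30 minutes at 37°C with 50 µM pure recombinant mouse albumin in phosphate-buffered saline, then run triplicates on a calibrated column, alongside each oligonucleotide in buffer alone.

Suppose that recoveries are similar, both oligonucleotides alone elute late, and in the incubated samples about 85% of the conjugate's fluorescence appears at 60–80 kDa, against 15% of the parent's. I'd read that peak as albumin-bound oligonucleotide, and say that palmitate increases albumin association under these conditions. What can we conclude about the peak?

Size exclusion reports hydrodynamic size, so I need to ask what else could put fluorescence at 60–80 kDa. Albumin is about 66 kDa and the labeled oligonucleotide roughly 6 kDa, so a complex belongs in that window.

The obvious alternative is that palmitate makes the conjugate form micelles or aggregates. But the conjugate alone elutes late at the same concentration in buffer, so the early peak depends on albumin. That control also rules out the extended, charged oligonucleotide simply running large. Albumin-induced aggregates containing no albumin would be a strained explanation, since they would have to form at 100 nM and happen to match its size.

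Could another protein be the carrier? In plasma I couldn't identify one from elution position, but here the only protein added is pure recombinant albumin. A trace contaminant would have to co-elute with it and outcompete a 500-fold excess of a protein with several fatty acid binding sites. I have no reason to invoke that.

The label could bind albumin, as could the phosphorothioate backbone, but the parent shares both, so they may explain its 15% without explaining the difference. Albumin's own fluorescence would likewise be the same in both samples and could be no greater than the parent's small peak. Binding might alter dye brightness, but turning 15% into 85% means a roughly 32-fold change in the early-to-late ratio. That is implausible for the same dye, especially with similar recoveries, which also argue against selective loss on the column. Degradation in 30 minutes is unlikely for a phosphorothioate in a purified system.

The column does separate free oligonucleotide from albumin, so complexes can dissociate during the run. The percentages may therefore understate binding in the tube, especially for a rapidly exchanging parent. That would matter if I were calculating a dissociation constant, but I'm only claiming greater association in this assay, and longer-lived binding is consistent with that claim.

None of these alternatives undermines the reading. If the results come out as supposed, I can assign the peak to albumin-bound oligonucleotide and conclude that palmitate increases albumin association under these conditions, reporting 85% and 15% as the fractions of fluorescence eluting with albumin. I'll run the comparison as planned.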